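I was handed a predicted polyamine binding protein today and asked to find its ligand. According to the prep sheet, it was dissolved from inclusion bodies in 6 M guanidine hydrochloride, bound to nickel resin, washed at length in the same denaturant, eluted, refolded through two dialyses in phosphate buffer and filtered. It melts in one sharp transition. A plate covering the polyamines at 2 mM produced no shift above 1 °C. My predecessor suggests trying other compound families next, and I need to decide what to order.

A flat thermal shift plate is informative only if the binding sites were free. Proteins of this family that stay folded throughout purification can bring a host metabolite with them, and may then ignore millimolar amounts of a ligand that would shift them by roughly 10 °C once stripped. Polyamines are plentiful in cells, so with a native prep I would dialyse four times and repeat this plate, whatever equilibrium theory says about excess ligand.

This batch, though, was unfolded and washed while held on the resin. Anything from the host lost its pocket and went out with the wash, and the refolding buffer supplied no polyamines. It has already had the harshest stripping I would try, so my predecessor's suggestion stands.

I will order amino acid, sugar and organic acid panels and run them at 1–2 mM against 30 µM protein. Anything that shifts it by about 2 °C or more goes to calorimetry, along with its close relatives. If those plates are also flat, an untested ligand or an imperfectly refolded site remains possible.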